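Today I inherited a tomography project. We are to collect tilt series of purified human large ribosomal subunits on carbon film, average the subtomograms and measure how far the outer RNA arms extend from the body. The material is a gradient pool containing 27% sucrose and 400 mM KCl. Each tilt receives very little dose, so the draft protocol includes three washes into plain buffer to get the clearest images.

Those washes could damage the very arms I am measuring. Sucrose costs contrast, but without it free subunits can aggregate and their periphery can become disordered. That happens before imaging, so tilt series are as vulnerable as single exposures, and carbon is no guarantee.

I will replace the washes with one sixfold dilution that leaves 12% sucrose in the concentrator. Using (6 × target − pool)/5, my HEPES, magnesium and DTT diluent needs 9% sucrose, plus 40 mM KCl to end at 100 mM. Once the stock reaches 2 µM, a tenfold dilution into sugar-free buffer at the plunger gives 200 nM particles in 1.2% sucrose.

The optimum is not established, so I will bracket that value and confirm that the tilts still align. The tomograms will also show ice thickness, particle depth and any crowding at hole edges.

If an arm looks short, I will try more sucrose and compare equally sized, identically filtered averages before recording its length. An arm that lengthens was probably disordered by our handling.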